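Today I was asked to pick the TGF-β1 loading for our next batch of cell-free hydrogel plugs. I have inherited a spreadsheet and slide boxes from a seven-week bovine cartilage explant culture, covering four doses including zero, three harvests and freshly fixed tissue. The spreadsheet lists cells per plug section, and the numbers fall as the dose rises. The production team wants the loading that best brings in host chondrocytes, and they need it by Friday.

Normally I would choose the dose with the highest count, but that could reward whichever cartilage fell apart fastest. An eroding articular surface appears to free chondrocytes, and TGF-β1 may lower counts by holding it together.

So I need an erosion column beside the counts, taken from the same sections. With labels hidden, I'll follow each surface end to end, calling it 0 when smooth, 1 when the lamina splendens is missing, 2 when moderately eroded and 3 when wholly lost. The fresh tissue will tell me what cutting alone did.

Each explant gets one pair of averages, plotted by dose and harvest. I'll show production the plain comparison and one restricted to similar grades within a harvest, flagged as unvalidated. Extra cells without extra erosion would favor a dose, allowing for proliferation. Sparse cells beside intact cartilage won't disqualify one. Without shared grades, I'll say attraction remains unresolved.

Other groups don't consistently see this relationship, so I'll look for it animal by animal before it influences the order.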